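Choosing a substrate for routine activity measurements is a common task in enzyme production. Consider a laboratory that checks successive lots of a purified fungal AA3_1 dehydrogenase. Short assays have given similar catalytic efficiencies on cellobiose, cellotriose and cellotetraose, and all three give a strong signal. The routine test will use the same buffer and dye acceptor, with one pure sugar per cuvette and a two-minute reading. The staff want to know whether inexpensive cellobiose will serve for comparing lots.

Most people would compare the kinetic constants and pick the cheapest sugar that gives a good rate. In this case that is the right approach.

Such constants become less dependable when they are used to predict what happens to several chain lengths in one vessel, especially over hours with acceptor regeneration. Longer chains may then be oxidized ahead of shorter ones despite similar individual efficiencies. The evidence is confined to one enzyme, so anyone planning such a conversion should check by following each sugar and acid in the mixture itself.

The routine test puts a single sugar in each cuvette and reproduces the conditions under which the constants were obtained. The enzyme has no choice of chains, and a mixture experiment would add nothing to the decision. The assay is set up in the ordinary way.

First, choose a cellobiose concentration from v/Vmax = [S]/(KM + [S]). Ten times KM gives about 90 percent of the maximum rate and makes small errors in sugar concentration unimportant, provided that the existing curve shows no substrate inhibition there.

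Second, fix the pH, temperature and acceptor concentration, because the apparent constants depend on them.

Third, dilute the enzyme until the absorbance trace is linear for the full two minutes, and confirm that halving the enzyme halves the slope.

Fourth, measure each lot in triplicate and subtract a blank without sugar.

Fifth, divide the absorbance change per minute by the dye's molar absorption coefficient and the path length. Multiply by the assay volume in liters and by one million to obtain micromoles per minute. For a two-electron acceptor, this equals the rate of sugar oxidation.

Finally, correct for dilution and the volume of enzyme added, and report units per milliliter with the substrate and conditions stated. These cellobiose activities can be compared directly from lot to lot.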